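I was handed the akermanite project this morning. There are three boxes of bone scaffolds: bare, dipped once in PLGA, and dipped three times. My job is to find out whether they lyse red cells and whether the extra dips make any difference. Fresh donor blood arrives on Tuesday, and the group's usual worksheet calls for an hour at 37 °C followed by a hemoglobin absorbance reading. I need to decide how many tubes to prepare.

Akermanite will keep dissolving long after that hour ends. All three could pass early yet differ greatly by Wednesday, and I would wrongly call the dips useless.

I therefore need equally loaded triplicates for both 1 and 24 hours, making eighteen sample tubes per donor. Cells age and scaffolds shed particles overnight, so each time also gets its own saline control, water-lysed control and scaffold-only blanks. After blank subtraction, I'll calculate percent lysis as 100 × (sample − saline)/(water − saline). I'll report both times and judge the dips on Wednesday's values.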